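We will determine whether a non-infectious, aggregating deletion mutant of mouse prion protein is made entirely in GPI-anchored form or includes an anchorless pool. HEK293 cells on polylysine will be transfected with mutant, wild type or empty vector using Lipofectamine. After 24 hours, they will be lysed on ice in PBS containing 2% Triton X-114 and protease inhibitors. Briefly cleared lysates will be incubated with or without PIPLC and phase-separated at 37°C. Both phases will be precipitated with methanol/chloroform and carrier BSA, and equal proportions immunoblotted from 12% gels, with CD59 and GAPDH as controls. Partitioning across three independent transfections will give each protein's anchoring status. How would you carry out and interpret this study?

Let's follow what the partitioning measures. An anchored protein should enter the detergent phase and move to the aqueous phase once PIPLC removes its lipid, while an anchorless protein should be aqueous from the start. That reasoning works for soluble, accessible molecules such as wild-type prion protein. Precipitation losses are a modest concern given the carrier and equal loading proportions, and empty vector will reveal any endogenous human prion protein signal.

The mutant, however, also differs in physical state. Aggregation or misfolding can shield an intact anchor from PIPLC, leaving anchored protein in the detergent phase. Aggregates may also sink with that phase whatever their lipid content, or carry anchorless molecules along with anchored neighbours. Conversely, anchored material that buries its lipid could remain aqueous. We could therefore either miss an anchorless pool or invent one. CD59 and GAPDH would behave perfectly throughout, because they test the enzyme and the separation using proteins that do not aggregate.

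The clearing spin has a related weakness. Even brief centrifugation could remove much more mutant than wild type, so we might describe only the soluble minority. That matters when we want to claim that all the protein is anchored.

I would make two changes. First, we should denature all the uncleared lysates by heating in SDS, then dilute into a large excess of Triton X-114 before clearing, digestion and separation, confirming that little mutant pellets. Wild type and CD59 will show whether residual SDS interferes. Second, we should run the same mutant without its GPI signal sequence, to show that a truly anchorless version becomes aqueous. If it does, a nearly complete PIPLC-dependent shift would support full anchoring within detection limits, while aqueous mutant without enzyme, beyond the wild-type background, would suggest an anchorless pool. Resistant material would remain unassigned. I am fairly confident that native partitioning alone risks a misleading answer.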